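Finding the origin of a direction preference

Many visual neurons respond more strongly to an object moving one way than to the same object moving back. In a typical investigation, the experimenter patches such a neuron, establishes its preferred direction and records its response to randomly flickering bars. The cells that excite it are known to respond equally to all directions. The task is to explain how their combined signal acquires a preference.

Make the individual inputs your main measurement. Image each during bar noise at several orientations, extract its time course, width, long axis and surround, and regress these against position along the preferred axis. Then sum the fitted inputs, verify predictions on withheld motion responses, and equalize each property to find its contribution. Spatial differences alone can yield almost as much selectivity as kinetic ones, yet pooling can erase their trace from the patched neuron's map. Support comes from simulations, and their prevalence in tissue is unknown.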